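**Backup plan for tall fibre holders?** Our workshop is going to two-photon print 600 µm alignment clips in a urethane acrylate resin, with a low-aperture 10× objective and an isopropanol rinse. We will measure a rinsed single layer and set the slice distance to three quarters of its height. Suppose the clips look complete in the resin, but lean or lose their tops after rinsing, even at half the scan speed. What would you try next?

**Best answer:** I would look at the number you carried over from one slice to a pile of them. It tells you how far the polymer extends, but leaves open how much of that extent can bear a load. If only the heart of each slice is well hardened, a modest overlap links weak material to weak material, and the fault stays hidden until the wash.

This is the probable explanation for similar failures in a lactide-caprolactone resin printed at 4×. There, the workable distance is about five times smaller than a single layer implies, and extra exposure, whether from power or slow scanning, doesn't compensate. Your clips could be parting at their slice boundaries too, in which case you might needlessly redesign them. Your chemistry and optics differ, however, so neither the diagnosis nor the factor can be assumed.

Test it with plain 600 µm blocks, at exposures that single slices withstand. Try about ten slice distances, from your present value down to less than a tenth of it, leaving hatching, substrate and rinse unchanged. Photograph them from the side after rinsing. If I am right, they should become sound below some distance, and any that are intact but too tall are probably overcured. Use the largest distance that dependably gives the designed height, win back time with scan speed, and confirm on a real clip before and after rinsing.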